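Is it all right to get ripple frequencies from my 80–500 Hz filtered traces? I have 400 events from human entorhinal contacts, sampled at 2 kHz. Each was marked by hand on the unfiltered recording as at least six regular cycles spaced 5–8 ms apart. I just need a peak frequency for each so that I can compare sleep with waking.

Yes, go ahead. Trouble arises when events are picked from the filtered signal, because brief bursts slower than 80 Hz can trigger detection and then pass for ripples. Such events need remeasuring on raw data with a wider search.

Yours were selected by their raw cycle spacing, and 5–8 ms corresponds to 125–200 Hz. Their peaks are comfortably within the passband, where filtering will barely move them. Taper each filtered segment, compute its power spectrum, and take the maximum within 80–500 Hz as you intended.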